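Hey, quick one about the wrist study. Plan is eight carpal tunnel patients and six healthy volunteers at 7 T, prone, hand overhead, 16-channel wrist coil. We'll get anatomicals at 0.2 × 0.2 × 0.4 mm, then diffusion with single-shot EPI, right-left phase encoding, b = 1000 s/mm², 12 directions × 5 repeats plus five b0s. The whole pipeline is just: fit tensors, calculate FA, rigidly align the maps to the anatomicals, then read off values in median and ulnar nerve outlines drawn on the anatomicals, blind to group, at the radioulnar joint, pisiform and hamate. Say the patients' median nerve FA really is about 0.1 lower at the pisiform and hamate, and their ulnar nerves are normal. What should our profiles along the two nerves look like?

On paper, the patients' median nerve profile should sit near the controls' at the radioulnar joint and drop about 0.1 below it at the pisiform and hamate, while the ulnar profiles overlap.

That assumes the outlines land on the nerves in the FA maps, and your pipeline has no distortion correction. Single-shot EPI at 7 T warps considerably around bone, tendon and air. As a rough estimate, a 100 Hz offset over a 30 ms readout shifts signal three pixels right or left, comparable to the width of these nerves. The shift varies by level and person, so rigid alignment can't undo it. Eddy currents and movement add mismatch between volumes before you fit the tensors.

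So I wouldn't expect the clean profiles. Your outlines will partly sample tendon, fat or muscle, giving erratic FA that could hide the median deficit or create dips in the smaller ulnar nerve. Add reversed phase-encoding b0s, correct susceptibility distortion, eddy currents and motion before fitting, and check the overlays at each level.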